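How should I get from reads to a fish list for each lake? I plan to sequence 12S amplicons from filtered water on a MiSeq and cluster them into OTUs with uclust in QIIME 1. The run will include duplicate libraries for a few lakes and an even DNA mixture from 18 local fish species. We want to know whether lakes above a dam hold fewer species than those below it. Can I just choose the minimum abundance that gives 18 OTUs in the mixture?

Best answer: A count of 18 could hide missing fish and surviving artefacts, and it would not show that the cutoff suits a lake with scarce species.

In Illumina 16S work, uclust with ChimeraSlayer can leave a mock several times too rich after gentle filtering, largely because of the pipeline. Severe cutoffs can delete true members and halve faecal richness, although nobody has established that the lost faecal OTUs are real organisms. For fish 12S, treat this as a reason to run the following checks.

1. Remove OTUs with one or two reads, then those below 0.005% of all reads in the dataset. This is a workable starting point borrowed from 16S, with no demonstrated accuracy advantage over tuning to a mock.
2. Look for all 18 species by name. Equal DNA input need not produce equal read counts.
3. If the mixture still has several times too many OTUs, examine the extras. Test whether they are chimeras of abundant sequences, and whether they match reads in your blanks or other libraries.
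4. In that case, also replace uclust with UPARSE, a denoiser, or mothur with sequences of three or fewer reads removed. Reprocess everything and recount. This is the big improvement in 16S mocks, where it usually leaves about a dozen spurious OTUs or fewer.
5. With the pipeline fixed, try cutoffs above and below 0.005% on the mixture and the duplicate libraries, hiding which side of the dam each came from. Lower the cutoff if it loses a known fish, or recurring sequences that are not chimeras, contaminants or error variants of abundant ones.
6. Restore the labels, and check that any difference across the dam survives both changing the cutoff and rarefying to equal depth.

Build your fish lists with the gentle filter, and tighten it only if the lake duplicates lose mostly sporadic sequences and your conclusion holds.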